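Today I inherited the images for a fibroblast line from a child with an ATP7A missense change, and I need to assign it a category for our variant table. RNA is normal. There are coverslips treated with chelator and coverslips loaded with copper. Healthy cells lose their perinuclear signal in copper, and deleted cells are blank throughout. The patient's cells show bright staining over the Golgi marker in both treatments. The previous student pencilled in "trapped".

These images arise because ATP7A shows up where it is concentrated and fades when copper sends it out of the Golgi. Had the patient's cells been blank in both treatments, I would need a Western blot to tell dispersed protein from missing protein. Here they are bright in both, so the protein is plainly present and I can see where it sits. The healthy cells show that the copper treatment worked, and the deleted cells show that the stain is specific. I will enter the variant as trapped in the Golgi.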